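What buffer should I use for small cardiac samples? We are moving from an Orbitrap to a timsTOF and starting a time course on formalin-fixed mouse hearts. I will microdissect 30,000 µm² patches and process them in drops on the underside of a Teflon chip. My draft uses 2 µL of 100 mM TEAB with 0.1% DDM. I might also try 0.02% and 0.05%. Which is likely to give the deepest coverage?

The usual approach is to titrate DDM in search of a low-dose optimum, but your series omits the likely winner, which is zero. In droplets hanging from Teflon, identifications tend to decline as DDM rises. The material and small contact area probably leave little adsorption to block. Detergent also lowers the surface tension holding the drop, though adding it after heating does not seem to avoid the penalty. Changing spectrometers does not alter this surface chemistry.

I would also use a larger, more dilute drop:

1. Put 13 µL of 25 mM TEAB in water on each patch. Uncovered drops lose roughly 0.13 µL a minute, so start at 15 µL if collecting into liquid and finish inside 40 minutes.
2. Turn the chip over onto a prechilled 96-well plate to enclose each drop.
3. Give it 40 minutes on a 90 °C block with the lid off, followed by five minutes of cooling. Drops should stay suspended and shrink by only about 1 µL.
4. Pipette in 2.5 µL of trypsin/Lys-C at 10 ng/µL.
5. Incubate the hanging drops at 37 °C for 60 minutes.
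6. Acidify with 1 µL of 10% formic acid and centrifuge into conditioned C18 tips for one minute at 800 × g.
7. Remove fixed cysteine alkylation from your search.

The support for this is narrow and other labs' findings are mixed, so test it on heart. Add a detergent-free arm to your series, with five or more matched patches per arm, plus reagent and empty-membrane blanks. Search arms separately and compare identifications, coefficients of variation and missed cleavages. If membrane proteins matter most, count them specifically, since a little DDM may raise their share while lowering the total.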